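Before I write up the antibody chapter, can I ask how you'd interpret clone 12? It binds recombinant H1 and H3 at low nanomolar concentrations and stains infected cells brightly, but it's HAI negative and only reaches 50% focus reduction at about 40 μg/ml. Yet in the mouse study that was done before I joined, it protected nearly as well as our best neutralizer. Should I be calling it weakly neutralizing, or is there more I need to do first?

Yes, call it weakly neutralizing in vitro but protective in mice, giving the strain and assay conditions. My best bet is Fc-mediated protection through a conserved stem or trimer-interface epitope, though your data don't establish that.

I'd add these, in order:

1. Repeat the focus assay with antibody in both inoculum and overlay, scoring size and number, since washing out can hide inhibition of spread. Include an isotype control and the challenge strain.
2. Run an Fc receptor reporter assay on infected cells, using mouse FcγRIV for IgG2a or human IgG1.
3. Test competition with FI6v3 (stem) and FluA-20 (interface).

Check the mouse dose too, because a high one can make unequal antibodies look alike. Claiming Fc dependence would take a mouse comparison with a LALA-PG variant, but you can leave that as future work.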